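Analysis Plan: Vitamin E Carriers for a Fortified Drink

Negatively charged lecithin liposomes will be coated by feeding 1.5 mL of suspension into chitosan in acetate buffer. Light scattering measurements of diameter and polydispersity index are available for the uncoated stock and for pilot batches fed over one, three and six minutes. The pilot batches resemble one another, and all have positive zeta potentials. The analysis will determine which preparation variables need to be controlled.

We will first add replicate batches injected within a few seconds into vigorously stirred excess chitosan, alongside slowly fed controls. The pilots may all have aggregated alike, probably because vesicles already made positive bind incoming negative ones. Conditions will be ranked by diameter and polydispersity against uncoated stock, and rate will be declared unimportant only if the quickest injection brings no improvement. Its benefit with chitosan remains unproven. If aggregation persists, we will vary chitosan alone, both downward and upward, because too little causes clumping while more can broaden the distribution.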